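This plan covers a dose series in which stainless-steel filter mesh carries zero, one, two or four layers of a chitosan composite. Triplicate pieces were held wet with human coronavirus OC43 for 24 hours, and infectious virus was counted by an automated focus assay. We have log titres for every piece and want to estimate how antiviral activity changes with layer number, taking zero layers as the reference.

Bare steel filter can itself lower recoverable OC43 by four to five log during a wet day, so a flat dose response would not establish inactivity. Evidence for this is narrow, and we will check our mesh by repeating the series alongside three identically treated plastic dishes. In mean log titres, time zero minus plastic will estimate natural decay, and plastic minus bare mesh will estimate substrate activity. If the mesh is active, we will retest with uncovered inocula dried for about three hours, fitting the dose response once bare mesh matches plastic.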